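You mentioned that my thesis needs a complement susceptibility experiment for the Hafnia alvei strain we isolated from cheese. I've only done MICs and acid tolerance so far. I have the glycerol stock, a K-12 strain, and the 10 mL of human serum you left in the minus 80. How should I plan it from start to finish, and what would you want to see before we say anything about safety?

I'd run a three-hour killing curve in 50% serum, comparing active with heat-inactivated serum and using K-12 as your sensitive control. Streak both strains, confirm the Hafnia's identity and check that it grows at 37°C. Work at containment level 2, since this is human serum and Hafnia is an opportunist.

Thaw the serum once on ice and refreeze it at −80°C in 0.5 mL aliquots. On each day, heat half of what you need at 56°C for 30 minutes. Start with a K-12 pilot, where you should see at least 99% killing in active serum only. If you don't, we need fresh pooled, complement-preserved serum.

Grow both strains in LB and, from washed starters, in M9 with 0.4% glucose and only the supplements they require. E. coli killed after growth in LB can multiply in serum after growth in minimal medium, which may better reflect the gut. The effect varies by strain, so check it for your Hafnia and confirm that K-12 stays sensitive in both.

Harvest at mid-log (an OD600 of about 0.5 in LB), wash, and dilute to 10⁶ CFU/mL in PBS with calcium and magnesium. Mix 100 µL with 100 µL of active serum, inactivated serum or buffer, and incubate at 37°C. Take 20 µL at 0, 1, 2 and 3 hours, dilute tenfold in cold PBS, and plate a range of dilutions promptly. Duplicates from both media on three separate days use 4.8 mL of serum, leaving enough for a repeat and a known resistant control if we can borrow one.

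Plot log CFU/mL against time with the detection limit marked, treating each day as one replicate. Set your criteria beforehand. I'd call a drop of at least one log in active serum alone sensitive, steady or rising counts resistant, and anything between intermediate. Killing in both sera points to something other than complement. Report both media and judge on the higher survival. If they disagree, we should consider testing uncultured cells from the faeces of mice carrying only your strain.

Before we mention safety, I'd want three consistent runs with working controls, your MICs interpreted allowing for Hafnia's intrinsic AmpC, and a genome screened for virulence and acquired resistance genes. I'd also want haemolysis and biogenic amine tests, since Hafnia can make cadaverine, putrescine and sometimes histamine in cheese. Sensitivity from both media would be reassuring and resistance wouldn't prove pathogenicity, so on this assay alone we can only say how the strain behaves in this serum under these growth conditions.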